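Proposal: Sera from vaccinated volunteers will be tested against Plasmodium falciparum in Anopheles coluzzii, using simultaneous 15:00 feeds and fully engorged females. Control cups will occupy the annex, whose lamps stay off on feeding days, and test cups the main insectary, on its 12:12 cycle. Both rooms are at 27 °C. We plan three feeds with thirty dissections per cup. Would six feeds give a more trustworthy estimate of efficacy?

Review: Before choosing a number, notice that the same group goes to the same room every time. Replication averages away differences that fall at random. A difference that always accompanies one group stays in the estimate, while the confidence interval tightens around the wrong value.

Here the controls always get the dark room. Efficacy is 100 × (1 − treated/control), so anything that raises control infection inflates it. Six feeds could make inactive sera look convincingly protective, and no model could separate room from serum.

Darkness does raise infection in this system. Females kept unlit from a few hours before feeding until the next morning have higher oocyst prevalence and intensity, by a mechanism that remains unknown. Feeding simultaneously and choosing engorged females won't protect you, because the effect appears at the same hour and with similar meals.

Please revise the layout first. Place control and test cups in each room, and enclose them identically: dark for three hours before the meal, under foil during it, and in opaque containers for about 18 hours after. Check temperature and humidity inside. Extra feeds will then be worthwhile, with prevalence and counts both analysed, and feed and cup treated as random effects.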